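Reading hastily, I would take blank lanes for purified histones H2A and H2B to mean that a nanobody, a small antibody fragment, recognises neither. But it can require the pair, which probably reunites on the blot when both are loaded together. What I take from this is that a necessary piece can look inert without its companion.

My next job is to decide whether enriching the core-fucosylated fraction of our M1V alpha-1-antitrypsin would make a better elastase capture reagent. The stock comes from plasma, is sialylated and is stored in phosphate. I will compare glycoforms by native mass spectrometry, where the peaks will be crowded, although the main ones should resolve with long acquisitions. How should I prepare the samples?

Crowding tempts me to cut away everything except the piece that interests me, and that is how a contribution shared between pieces gets missed. With neuraminidase, fucose would be my lone histone and sialic acid its absent companion. The two glycoforms would look alike, and I would abandon an enrichment that might be useful.

For M1V, the loss is established: without sialic acid, the fucose is still there but no longer favours complex formation. The explanation, that it repositions the outer arms of the glycan, is only inferred. I cannot reunite these pieces by mixing, so I must keep some protein whole.

I will exchange untreated and desialylated aliquots into ammonium acetate and give both the same substoichiometric elastase dose. In three independent experiments, I will compare complex-to-free ratios for peaks separated by one fucose, 146 Da. A different variant or inhibitor will need its own paired test. The enrichment decision will rest on the long, untreated acquisitions.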